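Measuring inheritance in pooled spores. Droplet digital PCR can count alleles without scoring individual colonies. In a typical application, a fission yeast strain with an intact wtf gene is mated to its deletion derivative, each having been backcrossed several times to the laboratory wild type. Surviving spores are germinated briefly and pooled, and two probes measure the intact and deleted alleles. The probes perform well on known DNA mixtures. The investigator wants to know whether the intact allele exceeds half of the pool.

The backcrosses deserve attention, because each meiosis was an opportunity for gene conversion among wtf genes. A paralog that acquired driver sequence may now encode an antidote and rescue deletion spores. The probes would count those survivors accurately and report weak or absent drive. How often this occurs is unknown, so examine the two strains actually being mated.

Begin by ranking paralogs by protein similarity to the target's poison. Favor close antidote-only genes, which lack the short poison transcript or its start codon near exon 2, and keep imperfect matches. Amplify the target locus and every candidate from each parent with unique flanking primers, then Sanger-sequence the entire genes. Long-read sequencing suits a long list, whereas short reads may map to the wrong copy.

Next, align each allele against its reference, the other parent and the driver. Search for copied tracts, especially in the last exon, and compare C-terminal residues and repeat counts. One seven-residue repeat can determine suppression. Replace a suspect stock with a verified one, or delete the locus in both parents, and measure pools made with and without it. That comparison is necessary because a matching allele does not always suppress.

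The suppressor-free allele fraction T gives the killed fraction of unprotected spores, k = 2 − 1/T. A fully effective suppressor predicts T = 1/[2 − k(1 − p)]. Here p, the share of driver-free spores inheriting it, is r when it comes from the driver parent, 1 − r when it comes from the deletion parent, and 1 when both carry it. Pooling loses linkage information, so genotype individual driver-bearing colonies to obtain the recombination fraction r. Among progeny of a double heterozygote, those lacking both genes should be scarce.

Finally, if no bias appears, compare one integrated copy with an empty vector in a divergent isolate. Unrelated suppressors escape a paralog screen.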